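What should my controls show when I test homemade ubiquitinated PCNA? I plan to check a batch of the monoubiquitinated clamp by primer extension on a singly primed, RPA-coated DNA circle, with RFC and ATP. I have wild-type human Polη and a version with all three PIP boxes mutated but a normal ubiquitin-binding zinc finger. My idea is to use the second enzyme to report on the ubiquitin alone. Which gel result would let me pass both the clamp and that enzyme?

Best answer: Let wild type report on the ubiquitin. Your mutant will extend less with ubiquitinated PCNA than with no clamp, and ordinary PCNA lowers its extension too. The zinc finger needs at least one PIP box to give net stimulation, so demanding a rise from this enzyme could make you throw out two good reagents.

Give each polymerase three reactions, side by side: no clamp, PCNA and ubiquitinated PCNA. Try 0.25, 0.5 and 1 nM enzyme, making sure the no-clamp product is strong enough for a drop to show. Compare every clamp lane with the same enzyme's no-clamp lane.

Wild type should rise with PCNA and rise further with your modified clamp. If it isn't stimulated, troubleshoot the assay before judging the mutant. The mutant should match a reference preparation without clamp and fall with both clamps. If it stays flat or rises, verify its identity and your conditions.

Those expected patterns don't prove identity or purity, but if you see them, keep both reagents and accept the mutant's decrease.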